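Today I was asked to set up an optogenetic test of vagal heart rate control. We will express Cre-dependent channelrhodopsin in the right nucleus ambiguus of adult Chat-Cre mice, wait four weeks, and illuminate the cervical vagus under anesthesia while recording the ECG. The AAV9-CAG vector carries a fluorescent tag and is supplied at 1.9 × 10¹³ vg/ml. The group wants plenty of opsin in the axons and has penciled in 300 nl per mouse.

Although my readout is physiological, I am still putting AAV into the ventrolateral medulla and waiting a month. The sudden toxicity reported there appears at two to three weeks, so loading up on opsin could leave me with no mice to record.

I'll start with one part stock in nine parts cold sterile PBS. Three 50 nl deposits, about 300 µm apart along the nucleus and each followed by a five-minute pause, give 1.9 × 10¹² × 150 × 10⁻⁶, or roughly 2.9 × 10⁸ vg.

That recipe comes from reporter tracing. Tolerance may differ between constructs, and enough protein to stain may be too little to drive spikes. My first few animals must therefore show both that they stay well for four weeks and that light slows the heart. I'll track their weight, breathing and activity daily under predefined humane endpoints, and go lower if they fade late.

If responses are weak, I'll immunostain the tag and check targeting and light delivery. Any higher dose would need its own full-length pilot.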